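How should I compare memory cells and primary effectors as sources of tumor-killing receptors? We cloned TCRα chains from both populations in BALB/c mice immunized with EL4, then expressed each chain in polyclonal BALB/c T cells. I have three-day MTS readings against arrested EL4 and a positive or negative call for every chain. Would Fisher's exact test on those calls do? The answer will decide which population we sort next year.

Those calls arise when a receptor recognizes EL4 and the tumor also drives enough growth to register. Killing can occur without that growth, perhaps because tumors costimulate poorly. Your negatives could therefore hide around half of the killers, and you cannot assume equal losses from both populations.

Fix the calls before comparing them. Rescreen every chain in parallel against mitomycin-treated EL4 and C57BL/6 splenocytes, which share its H-2b haplotype. Use a BALB/c tumor, BALB/c splenocytes and responders alone as backgrounds. Within each assay, require a response significantly above those backgrounds and above the allogeneic responses of untransduced and vector-only cells, using ANOVA with Tukey's correction.

Take chains passing **either** assay into a 24-hour killing test at 2:1 with untreated fluorescent targets. Measure the fraction of targets stained by propidium iodide. Count chains that significantly outkill control T cells while sparing the BALB/c tumor, and run Fisher's test on those counts.

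Evidence for the size of the loss is thin, and double negatives might kill too, so test some from each population.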